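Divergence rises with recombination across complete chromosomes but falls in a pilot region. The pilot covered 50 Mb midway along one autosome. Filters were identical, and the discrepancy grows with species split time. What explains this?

Most likely, the chromosome ends are masking a negative relationship in the interior. In many species, ends combine high recombination with high GC and faster substitution, probably partly through biased gene conversion, which can drive a positive overall trend. In the middle, the slope can reverse, possibly because recombination helps purifying selection remove harmful mutations. Higher mutation in late-replicating, low-recombination DNA could do the same, and trimming the ends won't separate the two.

The growth with split time supports this, because rate differences accumulate, whereas ancestral polymorphism contributes a roughly fixed amount. Check that raw slopes rise with split time overall and fall in the interior, since correlations also change with the spread of divergence.

The reversal doesn't hold everywhere, so plot divergence and recombination along each chromosome, then fit slopes in the middle half, varying the cutoff, and in sliding 50 Mb stretches. If central stretches are generally negative, the effect is positional, so add distance to the telomere, GC and gene density to the model, and repeat without CpG sites. If negative stretches are scattered, the pilot probably caught a few unusual domains, as 50 Mb holds few independent observations. If it stands alone, look for an inversion, duplication or map error, and correct or mask it.

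Report whole-chromosome and interior slopes separately, with intervals from bootstrapping blocks of several Mb, since the overall slope can have the wrong sign for the interior.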